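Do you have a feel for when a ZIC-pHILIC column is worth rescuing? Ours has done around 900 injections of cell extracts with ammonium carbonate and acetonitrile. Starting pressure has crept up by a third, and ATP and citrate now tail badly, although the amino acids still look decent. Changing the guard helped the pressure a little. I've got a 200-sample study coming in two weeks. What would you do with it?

I'd order a replacement today and give this one a day of cleaning. At 900 injections it has had a decent life, and I'd rather start 200 samples on a new column and keep the old one for method development.

Tailing ATP and citrate with decent amino acids suggests metal contamination or fouling more than a collapsed bed. The pressure points to accumulated sample debris. The metals could be in the LC, though, in which case a new column will tail too.

1. Make fresh mobile phase and inject ATP, citrate and amino acid standards as a baseline. Check pressure without the column to exclude a system restriction.
2. Remove the guard, disconnect the MS and wash to waste with about 30 column volumes each of water, 0.5 M sodium chloride and water again. For a 150 × 2.1 mm column, allow about 15 mL each at 0.05 to 0.1 mL/min, staying below the 200 bar limit. Ammonium acetate is a more MS-friendly substitute for the salt.
3. Fit a clean guard, re-equilibrate thoroughly and retest.
4. If those two still tail, try 5 µM medronic acid in the mobile phase. Improvement implicates metals, but check for ion suppression. Any acid passivation of the LC should be done with the column and MS disconnected.

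I'd call it rescued if peak shapes match your early runs, pressure is stable, and 20 to 30 pooled extract injections give steady retention and ATP and citrate area CVs below about 15%. Retire it if tailing returns or all the peaks split or broaden. If you only need amino acids, it may be fine as it is.

Install the new column a week ahead and condition it with about ten pooled extract injections. Keep a spare guard handy, and avoid switching columns partway through the study.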